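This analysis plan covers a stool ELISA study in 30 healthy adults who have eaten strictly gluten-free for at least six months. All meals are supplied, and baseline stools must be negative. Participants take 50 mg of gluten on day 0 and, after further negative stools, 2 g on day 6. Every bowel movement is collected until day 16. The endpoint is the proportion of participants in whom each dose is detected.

The usual approach is to credit each positive to the most recent dose, and we will follow it. It fails when grams of gluten were eaten in the preceding week or two, because their peptides can reappear after negative stools and mimic a new small dose. Here no such intake precedes the 50 mg, whose excretion, lasting roughly three days, should end well before day 6.

Positives before the second dose will therefore count towards 50 mg, and subsequent positives towards 2 g. Each proportion will be reported unadjusted, with a 95% binomial confidence interval.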